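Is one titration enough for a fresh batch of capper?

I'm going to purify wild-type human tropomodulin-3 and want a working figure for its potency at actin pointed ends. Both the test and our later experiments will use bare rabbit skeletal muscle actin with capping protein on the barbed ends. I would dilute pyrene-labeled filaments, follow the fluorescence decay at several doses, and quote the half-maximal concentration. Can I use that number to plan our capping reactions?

Yes, you can. A decay-only figure misleads when a protein blocks growth much more readily than it slows shrinkage. Human SH3BGRL and SH3BGRL-3 do this on purified skeletal muscle actin, with a difference of roughly 100- to 250-fold, which is why an unfamiliar capper that looks feeble deserves an elongation assay.

Your protein, though, is tropomodulin-3 on bare muscle actin. In that system it inhibits growth and subunit loss at similar concentrations, so the dilution experiment gives the figure you need.

Polymerize 10 µM actin, 20% pyrene-labeled, with 0.1 µM capping protein. Incubate portions with a series of tropomodulin-3 concentrations, including zero, and dilute each to 0.5 µM actin. Fit an exponential to every trace and divide its rate by the rate of the zero-dose sample. Plot those values against final tropomodulin-3 concentration and find where inhibition reaches half its maximum.

Write that value on the batch sheet as the depolymerization midpoint. Then go ahead with your capping reactions, dosing well above it when you want inhibition near its maximum.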